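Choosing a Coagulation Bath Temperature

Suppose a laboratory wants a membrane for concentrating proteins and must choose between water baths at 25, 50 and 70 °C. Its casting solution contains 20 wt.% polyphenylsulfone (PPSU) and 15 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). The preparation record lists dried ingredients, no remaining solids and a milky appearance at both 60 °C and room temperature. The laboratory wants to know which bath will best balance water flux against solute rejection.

Mixtures of this kind separate when heated, and the temperature at which they do so falls as additive content rises. With 20 wt.% PPSU and 10–15 wt.% F127, two phases persist from 20 °C to about 200 °C, where the solvent boils. A warm clearing hold cannot succeed, and casting the milky liquid would confuse the effect of the bath with that of an uneven starting material.

The solution must first be homogenized by cold. Separation is slow to restart, which leaves time for casting.

1. Complete all heating first. Dissolve with vigorous stirring at 120 °C for about 5 hours, then degas in the closed flask at 60 °C for about 12 hours.
2. Cool to room temperature and gently recombine any layers.
3. Seal the flask and chill it to about −16 °C. Gelling is no reason to discard it. The necessary time is unknown, so begin with overnight and test shorter holds on aliquots.
4. Allow a few hours for it to reach 20–25 °C unaided, keeping it closed against condensation.
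5. Confirm that it is transparent and flows without lumps or layers. If it is hazy, chill for longer before changing the recipe.
6. Cast promptly with room-temperature glass and blade, watching a spare aliquot for returning turbidity. The liquid is metastable, so do not warm it to thin it or release bubbles.

Only then should the baths be compared. At this loading, expect a hot bath generally to raise flux, at best to nearly double, at a cost of roughly five to ten percentage points in rejection of a 40 kDa test polymer. Thermal demixing alongside solvent exchange is the proposed cause. The evidence is narrow and may not transfer between polymer grades, so measure rejection with the intended protein and choose the highest-flux membrane that retains enough of it.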